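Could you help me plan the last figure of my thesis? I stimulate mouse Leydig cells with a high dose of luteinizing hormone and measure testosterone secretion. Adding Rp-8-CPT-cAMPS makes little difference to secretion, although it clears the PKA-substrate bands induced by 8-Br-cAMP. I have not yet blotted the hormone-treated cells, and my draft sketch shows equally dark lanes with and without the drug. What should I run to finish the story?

Redraw the sketch with the hormone-plus-antagonist lane between basal and hormone alone. Testosterone output can reach its ceiling with only part of the cell's PKA active. Your antibody reports many substrates across many pools, and these need not share that reserve. Expect partial loss of phosphorylation even with secretion intact.

1. Measure cAMP, phosphorylation and testosterone over the same hormone dilution series. Secretion that saturates well before cAMP indicates reserve for secretion. Judge the blot's reserve from its own curve.

2. Give priority to the antagonist blot. Find hormone and analog doses that produce similar phosphorylation, then run each with and without antagonist, alongside the corresponding unstimulated controls. Calculate inhibition as 1 − (increase over basal with drug)/(increase over basal without drug). Include your usual high hormone dose too.

3. Inhibit PKA at another site. H89 competes with ATP and may reverse which stimulus looks more vulnerable. Since it also affects other kinases, confirm with PKI and an inactive peptide. Check by blot that PKI is working, and use viral expression if the permeant form fails.

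4. Fit complete secretion curves with each inhibitor. Report the maximum and the fold shift, 10^(control pEC50 − inhibited pEC50). The cAMP antagonist may move the curve a few fold without lowering its plateau, whereas H89 and PKI may lower the plateau.

5. To learn why secretion is protected, partly inhibit adenylyl cyclase at submaximal hormone doses. If cAMP is well mixed and roughly proportional to dose, retaining a fraction f of synthesis shifts the curve by 1/f. No shift suggests locally saturated sites. Check for resistant cyclase by confirming that cAMP and phosphorylation fall and testing whether a receptor that makes less cAMP is more vulnerable.

These expectations come from sparse evidence in smooth muscle, with local cAMP inferred, so let your own curves set the magnitudes.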